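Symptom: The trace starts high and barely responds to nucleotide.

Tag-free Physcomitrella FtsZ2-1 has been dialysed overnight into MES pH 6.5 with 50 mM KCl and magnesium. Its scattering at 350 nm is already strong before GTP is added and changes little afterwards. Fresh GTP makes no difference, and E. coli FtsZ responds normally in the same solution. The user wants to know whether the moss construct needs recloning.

**Likely cause:** The protein has aggregated. Moss FtsZ2-1, like FtsZ1-2, does so at acidic and neutral pH. The bacterial control tolerates those conditions, so it only vouches for the instrument and reagents.

**Check:** Centrifuge a GTP-free aliquot and look for FtsZ in the pellet.

**Remedy:** Change the buffers before recloning. Avoid a high-salt rescue, which causes further precipitation.

1. Prepare a fresh batch, using 25 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol from lysis onward. Supply 0.5 mM GDP during tag removal.
2. Replace the MES assay mixture with **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**.
3. Keep NaCl and NaOH out of both solutions, because sodium suppresses activity. Set the pH with KOH.
4. Retest 7.5 µM protein with 5 mM GTP at 25 °C.

**Signs of recovery:** Scattering should climb after a delay, and electron microscopy should show thin, mostly curved filaments only when GTP is present. These conditions are workable, although they are not a proven optimum.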